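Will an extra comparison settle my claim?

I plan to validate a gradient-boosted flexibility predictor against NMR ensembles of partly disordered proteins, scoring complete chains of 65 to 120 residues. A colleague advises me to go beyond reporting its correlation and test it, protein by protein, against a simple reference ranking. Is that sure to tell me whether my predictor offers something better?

Without that comparison, you can report a healthy correlation while doing no better than predicted coil > strand > helix. IUPred, DISOPRED3 and PROFbval all lack a significant lead over this ranking.

Yes, a clear win establishes that you rank ensemble spread better than the rule does. It does not identify your predictor's signal, as distinguishing tails from other coil might be enough. Nor has the rule been tried directly against controlling for predicted disorder and terminal distance, so apply those controls alongside it.

Turn PSIPRED states into scores, with helix 1, strand 2 and coil 3. For each held-out protein, calculate residue RMSDs averaged across individually superposed, sliding 10-residue windows. Find the Spearman correlation of each method with those values. Give the median within-protein difference with its confidence interval, and apply a Wilcoxon signed-rank test. A median correlation of around 0.7 is a realistic upper benchmark.

If you are clearly ahead, claim the better ranking. If not, make no claim of superiority, and bring in more proteins when the interval is wide.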